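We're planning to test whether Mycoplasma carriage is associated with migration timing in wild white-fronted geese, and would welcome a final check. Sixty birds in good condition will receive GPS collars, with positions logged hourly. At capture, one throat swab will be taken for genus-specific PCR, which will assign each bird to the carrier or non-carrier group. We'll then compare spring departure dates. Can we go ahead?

Look at how an animal gets into your comparison group: it tests negative at one site. That is only meaningful if the organism would have been there to find. When it resides elsewhere, the supposedly free group fills with carriers, and any real contrast between the groups tends to be diluted.

That is what I'd expect here, because mycoplasmas in geese mostly occupy the cloaca and reproductive tract. You would have a tiny carrier group, and a large "non-carrier" group in which many birds, perhaps most, are colonised. A season of tracking could end in a false finding of no association.

Assign the groups from cloacal swabs. Being wild and in good condition is no reason to expect a goose to be negative there. While each bird is held for collaring, pass a sterile synthetic swab gently 1–2 cm into the vent and turn it against the wall. Keep it cool in preservative, and freeze it at −20 °C or below that day. Count a bird as negative only if its internal amplification control works, since faecal inhibition would also put carriers in the wrong group.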